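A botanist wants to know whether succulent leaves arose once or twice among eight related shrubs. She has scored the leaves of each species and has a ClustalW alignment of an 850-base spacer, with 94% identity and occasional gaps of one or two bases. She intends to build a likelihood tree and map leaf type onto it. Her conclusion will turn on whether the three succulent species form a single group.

Infer the tree with gaps treated as missing data before counting origins. This choice follows from how the columns arise.

1. Suppose two lineages independently insert a base at nearby positions. The true alignment gives each insertion its own column.
2. ClustalW pays a penalty for gaps, so it may stack unrelated bases and accept a mismatch. Overall identity barely moves, so 94% certifies nothing.
3. A column-wise indel model assumes that each column's bases are homologous and allows at most one insertion there.
4. It must therefore explain the merged column falsely, perhaps as one shared insertion, which draws the two lineages together. Treating gaps as missing leaves the misalignment in place but takes no evidence from the gap pattern.
5. A false grouping can change the count of origins.

Expect only a slight, uncertain edge from this default. To check it, simulate similar families, strip their gaps, realign with her settings, and see which treatment recovers more true topologies. If she later uses a trait model that needs relative branch lengths, judge those separately, since the indel model may still estimate them better.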